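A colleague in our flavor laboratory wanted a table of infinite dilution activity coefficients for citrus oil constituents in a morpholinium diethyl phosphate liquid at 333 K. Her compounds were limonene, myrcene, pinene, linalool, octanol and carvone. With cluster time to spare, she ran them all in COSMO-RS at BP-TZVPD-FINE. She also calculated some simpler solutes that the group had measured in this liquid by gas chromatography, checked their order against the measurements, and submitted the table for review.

The three terpene hydrocarbons need recalculating. In diethyl phosphates, FINE tends to overestimate alkenes about fivefold and alkanes about tenfold, although it is the best choice for alcohols, ketones and ethers. Inexpensive BP-SVP-AM1 usually lands nearest for hydrocarbons, on the low side, and BP-TZVP falls further below. Checking the order cannot reveal this, because rankings survive even tenfold errors.

She should run the measured solutes at all three levels, generating molecules and ions to match each parametrization. For BP-SVP-AM1, that means AM1 geometries followed by BP/SVP COSMO single points. With the ions entered separately, the coefficients must be halved unless the program has done it.

For each solute family, she should then take the mean and root mean square of ln(predicted/measured). The mean shows the bias, and the smallest root mean square decides the level. FINE will probably stay for linalool, octanol and carvone.

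Published experience is mixed, and terpenes may behave differently from simple alkenes, so measuring limonene would be a worthwhile check. Until then, the hydrocarbon entries deserve at least a twofold uncertainty.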